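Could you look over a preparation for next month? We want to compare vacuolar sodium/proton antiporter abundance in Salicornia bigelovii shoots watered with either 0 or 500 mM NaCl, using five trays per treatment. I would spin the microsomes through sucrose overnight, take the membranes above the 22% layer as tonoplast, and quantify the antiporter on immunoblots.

Change where you collect, because that cut risks throwing away much of your tonoplast. On overnight sucrose gradients, tonoplast from these shoots bands at an estimated 1.12 g/mL, or 26–31% sucrose, with or without added salt. Your 22% layer is only about 1.09 g/mL.

Load each tray's microsomes onto a continuous 20–45% sucrose gradient and spin at 100,000 × g for 14 hours at 4°C. Take twelve 2 mL fractions and probe them for the tonoplast marker V-ATPase. Pool the fractions forming its peak, and run your antiporter blots on those pools.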